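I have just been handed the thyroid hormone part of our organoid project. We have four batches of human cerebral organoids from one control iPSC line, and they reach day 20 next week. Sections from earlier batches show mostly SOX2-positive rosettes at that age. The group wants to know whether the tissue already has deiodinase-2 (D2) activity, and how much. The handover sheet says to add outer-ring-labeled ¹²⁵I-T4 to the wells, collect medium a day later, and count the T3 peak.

What would an empty T3 peak tell me? Very little, because organoids this young can have active D2 and release no detectable T3. Precursors may hold on to it, though that is untested, and their deiodinase-3 (D3) may destroy it. I need to break the cells open and protect the product.

I will sonicate several washed pools per batch on ice in 0.1 M phosphate, 1 mM EDTA and 0.25 M sucrose, save some for protein, and add dithiothreitol to 20 mM. Each 200 µL pilot reaction gets 50–100 µg protein, 100,000 cpm freshly purified tracer and 1 nM T4, plus 10 nM unlabeled T3 to compete for D3. After 1–3 hours at 37°C beside tissue-free blanks, I will extract everything with two volumes of cold methanol and chromatograph the supernatant.

My rate is 2 × net fraction of counts in T3 × pmol T4 ÷ (mg protein × hours), provided conversion is linear and below 20%. I must report it as enzyme capacity, since it will not tell me what living cells produce.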